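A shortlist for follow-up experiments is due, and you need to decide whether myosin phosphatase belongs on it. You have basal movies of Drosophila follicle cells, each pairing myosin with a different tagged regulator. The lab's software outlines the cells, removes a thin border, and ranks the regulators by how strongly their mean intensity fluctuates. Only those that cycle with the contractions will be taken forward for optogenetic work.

The mask still covers most of the cell, which favors regulators recruited from outside the plane. Phosphatase instead moves sideways into the myosin patch while its basal level stays almost steady, so gains and losses cancel and it ranks falsely low. Before dropping any candidate, place a small square on the brightest medial patch in time-averaged myosin and keep it stationary relative to the cell. Compare its trace with the whole-cell mean after bleach correction and normalization. Retain regulators that cycle with myosin locally, even when their whole-cell traces are flat.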